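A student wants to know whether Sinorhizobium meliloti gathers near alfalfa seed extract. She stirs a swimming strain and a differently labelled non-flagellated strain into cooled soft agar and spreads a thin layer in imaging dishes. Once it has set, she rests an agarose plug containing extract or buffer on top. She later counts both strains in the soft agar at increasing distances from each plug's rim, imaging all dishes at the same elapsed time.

Question 1. The bacteria were spread through the agar before the plug arrived. Why does that matter?

It means both strains already occupied the region beside the source. When liquid suspension is instead loaded around a set plug, non-swimmers can be missing from a band at its edge, probably because they diffuse too slowly into undisplaced liquid. Her preparation creates no such layer.

Question 2. Which baseline should she use, and how?

The non-flagellated strain is suitable, as usual. She should calculate densities in narrow rings measured from the rim, divide each strain's values by its own distant density, and then divide the swimmer profile by the non-swimmer profile. There is no loading gap to push the denominator towards zero.

Question 3. What would support attraction?

The ratio should rise above one near extract plugs, and exceed that near buffer plugs, across independent dishes. The non-swimmers also help reveal local growth on the extract, which would raise both counts if the strains grow alike.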